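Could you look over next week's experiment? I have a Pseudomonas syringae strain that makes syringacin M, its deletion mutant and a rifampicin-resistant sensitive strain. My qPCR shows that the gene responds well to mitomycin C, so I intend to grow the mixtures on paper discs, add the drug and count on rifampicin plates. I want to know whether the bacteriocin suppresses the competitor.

Replace the drug with drying and regrowth. Despite abundant transcript, syringacin M probably stays inside the cells, and drying lets it out.

Grow both mixtures on discs for 16 hours at 28°C, then dry them for 4 hours at about 33% relative humidity. Transfer them unrinsed to fresh King's B with a soft overlay containing 1 mM CaCl₂, and count 48 hours after spotting. Suppression is log10(sensitive CFU with mutant / sensitive CFU with producer). The evidence covers just one strain pair, so include undried discs of both mixtures to check yours.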